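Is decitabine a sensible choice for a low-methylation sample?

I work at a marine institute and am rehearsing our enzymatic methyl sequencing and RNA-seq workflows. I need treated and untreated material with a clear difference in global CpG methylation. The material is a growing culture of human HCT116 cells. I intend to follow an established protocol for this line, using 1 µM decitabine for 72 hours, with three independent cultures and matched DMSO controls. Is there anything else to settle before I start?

Best answer: Your plan is fine. Drug choice becomes a problem when people carry a cytidine analog from mammalian culture into invertebrate embryos. There it may halt development or barely change methylation, and several compounds have to be compared first. You are treating HCT116, a dividing human line in which decitabine is well characterized, with a protocol meant for that line. You have no need for such a screen.

Seed the cells sparsely enough that they keep dividing for all three days, because decitabine must enter newly replicated DNA to trap methyltransferases. Replace the medium with freshly diluted drug every 24 hours, as it breaks down in water, and give the controls the same DMSO concentration and medium changes. Some slowing of growth is normal.

Harvest DNA and RNA from the same cultures, and include the usual unmethylated and methylated conversion controls. For each library, divide methylated CpG calls by total CpG calls, then compare each treated culture with its partner. You should get a substantial difference that suits your rehearsal.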